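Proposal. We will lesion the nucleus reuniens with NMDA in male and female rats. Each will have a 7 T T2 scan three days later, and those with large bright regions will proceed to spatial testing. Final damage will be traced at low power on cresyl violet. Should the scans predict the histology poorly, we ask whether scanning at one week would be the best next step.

Review. The proposal compares one transient sign of injury with another imperfect sign. Where both are shaped by the tissue's response, adjusting one until they agree need not bring either closer to the actual loss.

Here oedema probably enlarges the scan outline, while glia may blur the stained border. By one week the signal is faint and still unreliable for individual rats, so good lesions could be rejected.

I would scan earlier. At 7 T, brightness can be clearest in extent at one hour, when it is largest, with little from vehicle or failed infusions. Treat it as pass or fail, because it overstates volume about fivefold. Measure damage with NeuN, since low-power cresyl violet can miss half, and more after months. Other laboratories report mixed results, so validate the cutoff and both stains in an initial cohort with vehicle controls.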